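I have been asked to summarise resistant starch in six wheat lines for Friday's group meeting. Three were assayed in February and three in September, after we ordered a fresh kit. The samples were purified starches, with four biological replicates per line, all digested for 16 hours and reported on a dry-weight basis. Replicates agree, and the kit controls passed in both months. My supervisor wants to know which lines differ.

Does the fresh kit matter? With wheat wholemeal it could, because a different pancreatic α-amylase lot can double the reading and shift flours unequally while the controls barely move. But these samples are purified starches, which appear unaffected, although the evidence is limited. The suspected cause lies in the rest of the flour, and that has been removed. I will combine February and September as usual, run an analysis of variance on the biological replicates, and present the six means with Tukey confidence intervals for their differences.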